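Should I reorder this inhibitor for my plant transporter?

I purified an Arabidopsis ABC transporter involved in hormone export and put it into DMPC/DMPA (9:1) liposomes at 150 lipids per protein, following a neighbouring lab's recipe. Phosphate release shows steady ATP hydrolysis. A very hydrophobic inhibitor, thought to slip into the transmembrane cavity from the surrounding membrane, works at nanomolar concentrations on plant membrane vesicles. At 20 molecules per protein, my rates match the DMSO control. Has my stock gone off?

Best answer: Test the lipids before replacing the stock, because a fresh bottle could give the same result. Short, saturated lipids can support ATPase activity while masking an inhibitor that enters through the membrane, possibly by limiting its penetration. The required dose can be some 30 times higher than in a native-like bilayer. Support for that figure is slim and it may not carry over to plant proteins, so check directly.

Reconstitute side by side in your present recipe and in a blend resembling the transporter's home membrane, keeping 150 lipids per protein. POPE/POPG (4:1) serves that purpose for E. coli, but you should follow the relevant plant membrane's composition. Run both from 1 to at least 300 inhibitors per protein, always preincubating for an hour at room temperature, and give each its own DMSO control.

At the highest dose, inhibitor/(inhibitor + lipid) is 300/450, so up to two thirds of the membrane's molecules could be drug. Inhibition there might just be membrane damage. Continue with the blend that retains basal activity and responds to a small excess.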